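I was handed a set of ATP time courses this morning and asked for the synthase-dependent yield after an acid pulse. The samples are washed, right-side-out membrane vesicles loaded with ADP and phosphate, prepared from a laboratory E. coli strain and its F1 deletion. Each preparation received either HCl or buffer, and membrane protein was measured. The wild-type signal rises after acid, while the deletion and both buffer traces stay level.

My first question is whether the deletion makes a fair blank. It can fail in starved whole cells, where an F1 mutant may also be poor at substrate-level ATP production. Its flat trace could then reflect general impairment, and subtracting it could overstate the synthase's contribution. With cells, I would want an FO deletion too, and a parallel glucose pulse for each strain.

These are washed vesicles, though. The cytoplasm and its metabolites are gone, and we supplied the ADP and phosphate. Neither preparation has working glycolysis for the mutation to damage. Glucose would test nothing here, so the ordinary subtraction is appropriate.

I will convert the signals to ATP per milligram of membrane protein and subtract each trace's starting value. Next I will remove the change seen with buffer, then subtract the corrected deletion trace from the corrected wild-type trace. I will report that difference, with its uncertainty, as acid-driven ATP synthesis by the synthase in these vesicles. No extra strains or treatments are needed.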